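To measure how well people have learned a sequence of key presses, psychologists switch the sequence and record the slowing. People start adapting within a few repetitions, however, so averaging the whole block probably understates the initial disruption.

To measure whether a neuron follows an alternating current, physiologists average its spike timings as arrows around a circle. A cell firing faithfully at two opposite points of the cycle gives arrows that cancel, and scores as unresponsive.

In both cases, one number merges unlike contributions and makes a strong effect look weak. Keep that in mind when booking our stopped-flow instrument.

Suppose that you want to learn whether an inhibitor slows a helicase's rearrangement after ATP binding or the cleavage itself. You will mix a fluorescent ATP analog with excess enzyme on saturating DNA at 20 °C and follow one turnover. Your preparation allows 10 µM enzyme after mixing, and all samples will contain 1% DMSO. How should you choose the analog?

Your trace will also merge contributions. Rearrangement may brighten the label, while diphosphate leaving after cleavage dims it. Like the two groups of spikes, these can cancel, and you could miss the step that your inhibitor acts on. An early window, useful for key presses, won't help: if cleavage and release are fast, rise and fall share one rate. You need to keep the product bound.

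Measure each candidate diphosphate's binding to the enzyme-DNA complex, fit kobs = kon[diphosphate] + koff, and confirm koff with an unlabeled ADP chase. Choose an analog whose diphosphate Kd, koff/kon, lies well below 10 µM with and without inhibitor. A Kd of 1 µM retains about 90%. Check that the triphosphate binds quickly and is hydrolyzed, and use at most 2 µM.

If quench-flow cleavage matches the slow fluorescence phase, either step could be limiting. Run ATPγS with the same label, verifying negligible hydrolysis. A persisting phase supports rearrangement before cleavage.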